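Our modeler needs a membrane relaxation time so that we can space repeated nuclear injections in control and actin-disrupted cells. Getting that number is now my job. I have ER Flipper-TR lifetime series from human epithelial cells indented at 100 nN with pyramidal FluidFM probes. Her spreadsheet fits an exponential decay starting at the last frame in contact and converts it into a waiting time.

That waiting time assumes loading ends when retraction begins. With pyramids, retraction probably delivers another stress, sending envelope and ER lifetimes higher still and distorting the fitted constant. For each cell and region, I will compute the change from the last contact frame to the first free frame. If it is positive, I will withhold the passive fit. We should measure relaxation with sharpened cylinders, whose more local loading avoids the rise and better exposes actin effects. The evidence is narrow, so I will also time recovery directly with whichever probe will do the injections.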